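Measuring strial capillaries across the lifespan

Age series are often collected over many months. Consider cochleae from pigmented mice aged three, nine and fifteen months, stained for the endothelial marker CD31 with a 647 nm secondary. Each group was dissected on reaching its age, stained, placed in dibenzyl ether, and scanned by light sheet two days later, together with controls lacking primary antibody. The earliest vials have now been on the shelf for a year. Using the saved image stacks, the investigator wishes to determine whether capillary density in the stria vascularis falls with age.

Most people would begin by thresholding the vessels and dividing their length by the volume of the stria, and here that is the right approach.

It would be unsafe for images taken after more than one to two weeks in dibenzyl ether. By then the stria can develop nonspecific fluorescence at 647 nm, and particularly at 790 nm, bright enough to obscure labelled structures however well the dye has survived. What counts, though, is the time in solvent before the scan. Every stack here was acquired on the second day, and later changes in the vials cannot affect saved images. The standard analysis therefore applies.

1. Code the files so that the analyst does not know the ages, and confirm that voxel size and acquisition settings match.
2. Inspect each stack for tears, bubbles and shadowing, applying the same exclusion rules to all groups.
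3. Choose equivalent basal, middle and apical stretches, and outline the stria in three dimensions. Multiply the number of enclosed voxels by the voxel volume to obtain the tissue volume.
4. Subtract background in the usual way, using the accompanying controls to establish the level in unlabelled tissue.
5. Segment the CD31 signal with a single thresholding rule. Overlay the result on the raw slices to confirm that it follows the capillaries.
6. Reduce the vessels to centre lines, remove short spurs by a fixed rule, and sum the remaining length.
7. Calculate length density as total capillary length divided by strial volume. Report both components too, because a shrinking stria can alter density without any change in its vessels.
8. Average the two ears where both were imaged, and compare ages for each cochlear region with the mouse as the unit of replication.

The existing stacks are suitable for answering the question. There is no need to clear new specimens or adjust for the time that the vials have since spent in storage.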